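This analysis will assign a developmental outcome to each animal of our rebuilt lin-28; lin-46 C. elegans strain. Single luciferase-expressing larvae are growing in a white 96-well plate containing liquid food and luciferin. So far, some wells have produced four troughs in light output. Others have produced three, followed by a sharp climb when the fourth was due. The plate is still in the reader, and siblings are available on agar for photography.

Outcomes will be assigned after microscopy of the recorded worms. A climb replacing a trough can reflect unshed pharyngeal cuticle, so it does not establish vulval bursting or immediate death. We will stop the reader, retrieve animals with each pattern, and keep their well identities. Under differential interference contrast, cuticle tethered through the mouth plug will be scored as a failed fourth molt, and tissue extruding through the vulva as bursting. The agar siblings cannot stand in, because this genotype can molt normally on plates yet fail in liquid.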